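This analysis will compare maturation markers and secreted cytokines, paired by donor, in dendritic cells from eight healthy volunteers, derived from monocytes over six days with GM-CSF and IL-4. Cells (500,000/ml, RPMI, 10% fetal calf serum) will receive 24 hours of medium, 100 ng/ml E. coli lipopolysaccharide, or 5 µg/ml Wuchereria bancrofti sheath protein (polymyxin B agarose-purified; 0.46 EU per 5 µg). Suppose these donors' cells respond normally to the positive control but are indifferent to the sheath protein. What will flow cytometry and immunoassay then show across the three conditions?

Sheath protein cultures will resemble the medium controls, and only lipopolysaccharide will produce mature dendritic cells. By flow cytometry, lipopolysaccharide will induce CD83 and raise CD80, CD86, CD40 and HLA-DR, while the other two conditions will retain an immature profile, with little CD83 and baseline levels of the other markers. Immunoassay will show large increases in TNF-α, IL-6 and IL-12p40, with more variable IL-10 and IL-12p70, after lipopolysaccharide alone. Absolute values will vary among the eight donors, but paired differences between sheath protein and medium will scatter around zero.

Residual endotoxin does not alter this reading. The protein contributes 0.46 EU/ml, roughly 0.05 ng/ml, or about two thousand times less than the positive control. That could at most give marginal stimulation in a sensitive donor, and it would push readings upwards, so it could not explain an absent response. With the positive control confirming that the cells can respond, we will conclude that sheath protein at 5 µg/ml does not induce maturation or these cytokines within 24 hours.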